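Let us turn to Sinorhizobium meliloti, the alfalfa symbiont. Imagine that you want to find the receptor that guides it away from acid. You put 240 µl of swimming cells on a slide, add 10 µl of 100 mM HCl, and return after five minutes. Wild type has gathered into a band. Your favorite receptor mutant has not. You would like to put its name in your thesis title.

Before you do, ask what those cells experienced. One hundred times ten, divided by 250, is four millimolar acid throughout the slide. Unless the medium buffers that well, you have changed their whole world. A mutant that cannot band there might still be excellent at fleeing a gradient.

You will suggest putting the gene back. But that restores behavior in acidified medium too. Add buffer? You erase the gradient and the background shift together.

So shrink the stimulus and look sooner. Let a fine needle release 25–100 mM HCl at around 0.4 picoliters a minute into 270 µl, leaving overall pH alone. Film five seconds beforehand and up to thirty afterward. Count swimmers near the tip as a percentage of baseline, in at least three movies per strain. Wild type should leave, and a motile mutant without chemotaxis should stay.

Now suppose every single knockout leaves. Two receptors may share the job, so delete them in combination and find which loss stops escape. Base your title on that. The band might agree, but you have to check.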